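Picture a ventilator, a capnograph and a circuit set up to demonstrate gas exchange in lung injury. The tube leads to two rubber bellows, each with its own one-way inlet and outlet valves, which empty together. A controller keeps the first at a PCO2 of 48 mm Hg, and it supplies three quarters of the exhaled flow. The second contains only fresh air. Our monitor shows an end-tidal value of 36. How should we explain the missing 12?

In a patient, I would warn you against assuming fixed dead space. Hold a living lung inflated for ten seconds, let it empty for four, and the average gap disappears, probably through mixing, reopening and continued exchange with blood. But look at our apparatus. The valves keep the compartments separate, nothing reopens, and the second bellows never receives CO2. Here, simple dilution is the right model. Three quarters of 48 is 36, and the parallel dead-space fraction is (48 − 36)/48, or one quarter. A pause would leave that unchanged.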